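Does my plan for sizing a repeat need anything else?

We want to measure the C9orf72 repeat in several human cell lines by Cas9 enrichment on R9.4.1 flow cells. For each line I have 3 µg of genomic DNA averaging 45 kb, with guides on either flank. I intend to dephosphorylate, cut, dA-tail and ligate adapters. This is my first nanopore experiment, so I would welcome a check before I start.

Your plan is fine. Extra preparation becomes necessary with amplified cDNA, where short molecules present so many 3′ hydroxyls that adapters apparently attach despite dephosphorylation and crowd the pores. That material needs blocking with terminal transferase and ddGTP before cutting.

You have 45 kb genomic DNA, however. Your ends total about 3 × 3 µg ÷ 45 kb, or 0.2 pmol, a thirtieth of what the same mass of 1.5 kb cDNA would bring. Follow the standard protocol, inactivate the phosphatase before adding Cas9, and pipette gently to keep the DNA long.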